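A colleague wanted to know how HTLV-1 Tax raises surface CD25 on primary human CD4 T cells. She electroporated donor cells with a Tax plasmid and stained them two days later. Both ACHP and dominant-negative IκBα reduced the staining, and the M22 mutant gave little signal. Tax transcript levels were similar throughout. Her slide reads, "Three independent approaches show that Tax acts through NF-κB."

These approaches share a weakness. NF-κB activity stabilizes Tax in T cells, so each can deplete the protein while sparing its transcript, even from an NF-κB-independent promoter. Less Tax alone might mean less CD25. The evidence comes from cell lines and varies among laboratories, so she should check by quantitatively blotting Tax from the cultures she stains. If it falls, she should titrate wild-type plasmid in unblocked cells, holding total DNA constant. Her claim gains support only if blocked samples show clearly less CD25 than unblocked ones containing equal Tax protein.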